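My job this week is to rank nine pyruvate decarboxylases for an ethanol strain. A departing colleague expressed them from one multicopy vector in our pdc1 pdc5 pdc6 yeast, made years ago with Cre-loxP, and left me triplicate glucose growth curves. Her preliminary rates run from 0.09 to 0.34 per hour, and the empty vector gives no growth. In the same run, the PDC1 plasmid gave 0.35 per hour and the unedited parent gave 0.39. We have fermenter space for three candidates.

Growth rankings go wrong when a deletion host has some other defect that holds every rescued strain to the same low rate. Repeated Cre-loxP editing is a reason to consider that, and the sign would be a native rescue far below wild type, with dissimilar enzymes bunched around it.

Here the parent was grown alongside, and recovery is 0.35/0.39, or about 0.9. Carrying a multicopy plasmid could easily explain the remainder. The candidates also span nearly a fourfold range. This host supports fast growth and distinguishes between enzymes, so I will use it as it stands and do the ordinary analysis.

First, I will subtract the medium blanks and plot ln(OD) against time for each culture. I will fit the straight, exponential stretch, leaving out the lag and any readings beyond the instrument's linear range. The slope is that culture's growth rate.

Second, I will calculate the mean and standard deviation of the three rates for each gene, and divide each mean by the PDC1 mean. The empty vector's failure to grow tells me that the rescue comes from the inserted genes.

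Third, I will sort the nine candidates, treating gaps comparable to the replicate scatter as unresolved. If several tie near the top, activity assays on extracts can tell me whether they are similar enzymes or simply all sufficient for growth.

Fourth, I will measure glucose consumed, ethanol and by-products in flask cultures of those that grow acceptably. A somewhat slower strain could still earn its place through a better yield.

Finally, I will send the best three to the fermenters. My report will say that the order applies to this multicopy vector, and that it should be checked again if we move to a single integrated copy.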